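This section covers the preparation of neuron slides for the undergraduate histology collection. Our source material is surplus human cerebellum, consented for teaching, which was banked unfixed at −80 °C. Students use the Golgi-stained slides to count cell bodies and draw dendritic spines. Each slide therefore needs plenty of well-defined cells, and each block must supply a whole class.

Brain that was frozen unfixed starts to digest itself as it warms. Ordinary benchtop impregnation can consequently leave only about a quarter of the neurons obtainable on ice.

1. Prepare 1% each of mercuric chloride, potassium dichromate and potassium chromate in a fume hood, and refrigerate it so that it cannot warm the tissue. Avoid silver nitrate versions, which mainly mark vessels in the cold.
2. Cut 3 mm pieces with minimal thawing and immerse them immediately, to limit decay.
3. Stand the sealed jar in ice water in the dark, and keep the ice topped up. This step protects the cells most. A 4 °C refrigerator is the fallback.
4. Supply new chilled solution on days 1, 8, 15, 22 and 28 to maintain the reagents.
5. Stop on day 30, since spines appear later than cell bodies.
6. Cryoprotect in 30% sucrose for three days, then cut 100 µm sections.

Tell students that distant branches may be unfilled. This procedure has had little replication, so inspect a trial piece before making a class set.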